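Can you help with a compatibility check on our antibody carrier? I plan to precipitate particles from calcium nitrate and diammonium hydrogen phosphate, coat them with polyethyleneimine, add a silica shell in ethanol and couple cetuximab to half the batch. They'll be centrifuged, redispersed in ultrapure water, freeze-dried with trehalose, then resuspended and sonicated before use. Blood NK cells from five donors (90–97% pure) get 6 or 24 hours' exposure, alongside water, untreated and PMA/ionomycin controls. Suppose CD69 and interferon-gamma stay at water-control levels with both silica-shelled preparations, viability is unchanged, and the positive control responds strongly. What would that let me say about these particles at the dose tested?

I start from the fact that these activation assays were built around soluble stimuli, which reach the cells and leave detection alone. Particles can settle, stick to plastic or adsorb cytokine. Settling would tend to increase contact with NK cells at the bottom of the well, though, and serum proteins should compete for the silica surface. Adsorption could trim a secreted interferon-gamma reading, but it would hardly erase a real response and also hold cell-surface CD69 at baseline.

I also consider endotoxin picked up during preparation, particularly with 3 to 10% other cells that might include monocytes. That would push towards activation, however, so with flat readouts there is no false signal for it to explain.

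I would therefore say that, at this dose, neither silica-shelled preparation detectably activates blood NK cells by CD69 or interferon-gamma, or reduces their viability, over 6 to 24 hours. The strong PMA/ionomycin response shows that the cells could respond, and the water control accounts for the added liquid. That supports short-term compatibility with or without coupled cetuximab. It leaves open whether exposed cells still kill normally and whether the coupled antibody binds EGFR or engages CD16, which I would test next with EGFR-positive targets.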